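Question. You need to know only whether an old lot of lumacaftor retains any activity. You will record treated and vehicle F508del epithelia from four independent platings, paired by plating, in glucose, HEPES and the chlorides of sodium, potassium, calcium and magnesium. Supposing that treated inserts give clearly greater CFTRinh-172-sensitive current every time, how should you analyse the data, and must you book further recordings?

Model answer. The measurement uses a minimal bath, and cells denied a supporting nutrient may display only part of their capacity. This one contains no phosphate. Lumacaftor-rescued current is therefore likely to be severalfold below its value with millimolar phosphate and apical sodium. Since wild-type escapes that loss, an estimate of percentage rescue would be too low.

To mislead us, though, the shortfall must either conceal a response or distort a magnitude that we need. Here the response is visible, and the question is simply whether it exists. A bath shared by both groups cannot make an inactive lot outperform vehicle.

Analyse the paired differences as usual, treating each plating as one replicate. If their confidence interval lies above zero, record the lot as active, and book no further sessions.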